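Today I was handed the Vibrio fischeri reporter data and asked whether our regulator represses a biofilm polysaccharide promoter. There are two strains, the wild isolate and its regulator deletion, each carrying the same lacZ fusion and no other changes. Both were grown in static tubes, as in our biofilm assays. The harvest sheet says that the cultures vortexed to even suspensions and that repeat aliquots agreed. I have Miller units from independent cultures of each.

A regulator's apparent effect on a matrix promoter can depend on whether the matrix pathway is intact. That matters when someone deletes a biosynthesis gene to stop clumping, because an effect in those strains may nearly vanish in cells that make matrix. I would then need the comparison in both backgrounds.

These strains have all their matrix genes, though, and they disperse well enough to trust OD600. This pair is sufficient. I'll compare log activities across the independent cultures and report the fold change and absolute difference, with confidence intervals.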